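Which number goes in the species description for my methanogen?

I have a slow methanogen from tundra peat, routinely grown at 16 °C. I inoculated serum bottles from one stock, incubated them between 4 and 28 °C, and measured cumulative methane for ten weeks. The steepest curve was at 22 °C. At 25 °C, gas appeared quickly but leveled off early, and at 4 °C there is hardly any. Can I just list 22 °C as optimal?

Treat 22 °C as provisional until it holds up through repeated transfer. A cold-adapted organism can make its quickest start at a temperature where it cannot persist. Your bottles cover only a few generations, and even a second round could catch the rate partway through a decline. The early plateau at 25 °C already suggests inhibition, provided substrate remained.

Keep triplicate lines at 19, 22 and 25 °C, plus a 16 °C reference, for three passages or more. Use a fixed inoculum fraction and transfer at the same methane accumulation. For each passage, fit ln(methane) against time where it is linear, omitting early points because headspace gas does not carry over. Record final methane too.

Drop any temperature where rate or yield keeps slipping against the reference, and continue if the trend is ambiguous. List the fastest steady temperature as optimal, with temporary activity mentioned separately. Give the 4 °C bottles about a year, with sterile blanks and cell counts.

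This caution rests on one ammonia oxidizer and may not apply to your methanogen. If its rates stay level, publish 22 °C.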